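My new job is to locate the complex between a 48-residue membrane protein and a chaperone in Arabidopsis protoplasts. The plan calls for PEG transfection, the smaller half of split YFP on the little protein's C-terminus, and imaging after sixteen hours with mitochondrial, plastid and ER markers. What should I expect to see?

Even the smaller half outweighs this protein, and one fusion will be my only witness. An addition that large can change what a molecule sticks to and what can reach it. I think of peptides that turn insoluble when given a dye, even one placed away from the binding motif. Nobody knows why, but a sensible-looking design evidently guarantees little.

The property at risk for me is delivery to the right membrane. I might get a crisp picture of one organelle and never learn of a second, or see the complex somewhere it doesn't belong. In infiltrated leaves, reciprocal pairings can both light up yet disagree about compartments, probably through masked targeting signals. For protoplasts that is only a suspicion, and I can't predict which organelle would drop out.

So I won't choose by fragment size. I'll transfect both pairings with each of the three markers, alongside negative and single-fluorophore controls, and score them separately in three experiments. Then I'll move the tag to the N-terminus and run a plasmid dilution series. If the patterns differ, I'll report them all and seek immunolocalization of the untagged protein before excluding any organelle.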